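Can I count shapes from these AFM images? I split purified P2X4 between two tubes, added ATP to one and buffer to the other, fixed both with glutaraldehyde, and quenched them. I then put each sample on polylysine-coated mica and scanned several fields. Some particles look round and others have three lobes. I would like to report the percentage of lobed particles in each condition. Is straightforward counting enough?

A receptor has to move its subunits to change shape, and a strongly adhesive surface can hinder that movement. Polylysine may also bind ATP. This matters when ATP is added to receptors already stuck to the coating, which can then look slow or inactive and call for weaker attachment.

Your receptors met ATP in the tube and were fixed before they touched mica. The coating had no response left to hinder, so keep it and go ahead with counting.

Set your size limits and your definition of a lobed particle first, then hide the sample labels. Score every isolated particle that meets the size limits, using images with no imposed symmetry. For each condition, calculate 100 × lobed particles / all scored particles, and state how many were ambiguous. Estimate uncertainty from independent preparations, since fields from one tube share the same treatment.

Report these as the shapes of fixed receptors. They do not tell you how quickly the change happened or whether the pore widened.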